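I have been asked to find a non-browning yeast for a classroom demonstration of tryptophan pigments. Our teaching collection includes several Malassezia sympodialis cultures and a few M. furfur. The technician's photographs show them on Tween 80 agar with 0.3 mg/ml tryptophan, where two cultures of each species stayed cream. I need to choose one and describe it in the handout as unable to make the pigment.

A cream colony reflects its nutrients as well as its abilities. This agar can hide a capable M. furfur at low tryptophan, since carbon and inorganic sulfur also influence browning. I will replate on peptone-free mDixon with and without 0.5 mg/ml tryptophan, alongside a known browning strain. Anything still pale gets about ten days on glucose, salts and lipid medium containing sulfate. I will choose a culture that grows well and stays cream on both, and describe it only that way. Whether M. sympodialis responds similarly is uncertain, so these plates will be my check.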